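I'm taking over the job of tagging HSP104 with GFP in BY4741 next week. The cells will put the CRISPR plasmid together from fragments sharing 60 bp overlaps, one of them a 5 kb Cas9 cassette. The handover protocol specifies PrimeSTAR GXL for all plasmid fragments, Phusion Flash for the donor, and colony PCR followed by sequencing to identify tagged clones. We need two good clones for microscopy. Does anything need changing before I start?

My concern with this sort of build would be colonies surviving on plasmids that lack Cas9, since that fragment assembles poorly when made with Phusion Flash. But my plasmid fragments will all come from PrimeSTAR GXL, which is the enzyme I would switch to anyway. Phusion Flash only makes the donor, and it is fine for that. The planned screen will weed out the unedited colonies that still turn up. I'll follow the protocol as written, sequence the positives and take two confirmed clones to the microscope.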